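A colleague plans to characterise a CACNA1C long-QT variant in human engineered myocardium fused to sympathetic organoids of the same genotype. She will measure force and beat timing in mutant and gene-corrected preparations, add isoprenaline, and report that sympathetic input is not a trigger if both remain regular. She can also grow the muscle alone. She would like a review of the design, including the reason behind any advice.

The design cannot support that negative conclusion. When muscle and organoid both carry a KCNH2 loss-of-function variant, isoprenaline merely speeds beating, whereas nicotine under atropine provokes irregularity. This is established for two variants in one genetic background. CACNA1C remains an open case, which she should test as follows.

1. Prepare innervated mutant, innervated corrected and neuron-free mutant tissues.
2. Record baselines at the calcium concentration that produces half-maximal force.
3. Expose both innervated groups to 30 µM nicotine under 100 nM atropine. Apply 1 µM isoprenaline as a separate challenge.
4. Compute the standard deviation of interbeat intervals, using the first 30 seconds as a practical window. Compare with baseline and between genotypes, and read the traces for extra beats, since rate shifts also affect the statistic.
5. Confirm coupling by showing that nicotine under atropine accelerates innervated corrected tissues and that propranolol reverses this. Allow for roughly 30% not responding, even 8–10 weeks after fusion.
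6. Give nicotine under atropine to the neuron-free mutant muscle. It may be uneven at rest, so suspect a direct drug effect only if it becomes more irregular than its own baseline.
7. To ask whether the organoid contributes, also challenge corrected muscle fused to a mutant organoid.

The reason for this advice is an observed difference between the challenges, and its mechanism is unknown. Alpha-adrenergic signalling or a co-transmitter such as neuropeptide Y might explain it, but neither has been shown to. With the stronger KCNH2 variant, the organoid does contribute, producing milder irregularity even on control muscle. That is not established for the weaker variant. Mutant organoids fire more, although whether the extra firing is necessary is unresolved, and a direct drug action on mutant muscle has not been ruled out.

She need not settle the mechanism first. She should run both challenges, and keep the neurons if only innervated mutants given nicotine become irregular.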